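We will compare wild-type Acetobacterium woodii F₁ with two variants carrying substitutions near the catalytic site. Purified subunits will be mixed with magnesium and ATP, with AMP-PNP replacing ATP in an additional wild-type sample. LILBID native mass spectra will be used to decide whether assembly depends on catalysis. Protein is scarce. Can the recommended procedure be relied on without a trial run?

The controls and mass calculations can be adopted directly. The nucleotide pattern needs checking with our material, because it rests on one set of conditions and laboratories' results differ. Instrument settings and column performance also need a trial.

We will add ADP, ATPγS and nucleotide-free samples. Like ATP, the first two give this enzyme complete rings in spectra, whereas AMP-PNP gives nothing beyond α₂β₂γε, for unknown reasons. Failure with AMP-PNP therefore cannot establish dependence on catalysis.

The outcome will be each sample's largest complex, scored separately for every variant. Two αβ pairs with γε weigh about 270 kDa and three about 378 kDa, and assignments will allow for tags, charge and ε loss. Every sample will run beside wild type with ATP at identical gentle settings, retaining its nucleotide and magnesium.

Absent rings will be sought by size exclusion, once the column is shown to preserve control rings and resolve two-pair complexes. We will test wild type first and commit the variants only when ATP gives full rings.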